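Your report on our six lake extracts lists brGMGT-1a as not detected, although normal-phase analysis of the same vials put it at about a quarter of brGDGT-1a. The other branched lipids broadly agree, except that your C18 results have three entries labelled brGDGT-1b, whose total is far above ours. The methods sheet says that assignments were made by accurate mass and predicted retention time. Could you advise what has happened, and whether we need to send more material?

We have most likely mislabelled your brGMGT-1a as brGDGT-1b, since they have identical exact masses (protonated, m/z 1019.99). On C18, brGMGT-1a can elute just after brGDGT-1a as a double peak, presumably isomers, which would explain two of the three entries. Bridged isoprenoid tetraethers elute before their unbridged equivalents, so a prediction based on them would miss it. I'm sorry for the confusion. Please don't send more material yet, and hold off using either result or any indices involving 1b.

We will first check whether two entries closely follow brGDGT-1a, and whether their sum roughly matches your brGMGT-1a, relative to brGDGT-1a, in each sample. Retention varies between methods, so we will then examine all three peaks by MS/MS, as the bridged compounds lack the characteristic chain losses of ordinary brGDGTs. If that is inconclusive, we will compare a characterised reference extract or use normal phase before reissuing the report.

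Could you send your m/z 1020 and 1022 chromatograms and peak areas? We would only need another aliquot if too little remains for reinjection.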